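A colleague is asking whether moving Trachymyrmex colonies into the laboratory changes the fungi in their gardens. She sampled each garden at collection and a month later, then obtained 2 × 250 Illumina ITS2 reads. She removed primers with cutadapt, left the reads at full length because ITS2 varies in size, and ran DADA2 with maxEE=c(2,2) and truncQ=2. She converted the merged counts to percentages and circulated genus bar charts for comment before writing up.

Review: Avoiding a fixed truncation length was sensible, but the reads need individual quality trimming before these charts can be trusted.

Forward-read quality can give way at around base 125 in Trichoderma and base 200 in Meyerozyma. With truncQ=2, the unreliable remainder usually stays attached, and the pair either exceeds the error limit or fails to merge. Percentages conceal this loss because the survivors expand to fill the bar. A garden overrun by mold could thus appear unchanged. A looser maxEE would mostly postpone the loss until merging.

I recommend this reanalysis.

1. Confirm that read-through was removed along with the primers. Plot quality in both directions for each garden, watching for drops confined to certain samples. Continue even if the plots look clean, since they can hide rare taxa.
2. Make the essential change by running Trimmomatic in paired-end mode with SLIDINGWINDOW:5:20 on everything. It cuts where a five-base average first falls below Q20. Retain pairs with two surviving mates.
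3. Apply filterAndTrim with truncLen=0, maxN=0, maxEE=c(2,2), truncQ=2 and minLen=50. Fit a fresh error model before denoising and merging.
4. Report the fraction of raw pairs left at each stage, and follow up unusually depleted samples.
5. For every genus in every sample, compute log2(relative abundance with trimming / relative abundance without). Put genera seen only after trimming in their own list. Show counts too, because restoring one genus depresses all other percentages.
6. Compare the outcome with cultures or visible growth, and with a mock of expected garden fungi, allowing for differences in genome size and ITS copy number.

She should also watch for lost long amplicons. Mate lengths must total at least the amplicon length plus 12, or she will need gentler trimming, concatenation or forward reads alone. The cause of the quality failure remains unconfirmed, and other window settings might serve her better.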